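Anyone profiling food bacteria with the gyrB gene might assume that reads from its relative, parE, are rubbish. For many species they make up most of the signal, and filtering them out tilts the community toward other bacteria.

Similarly, washing seedling roots before counting bacteria strips off the thick films made by clumping strains, which then rank unfairly low. In each case, tidying the sample penalises some members more than others.

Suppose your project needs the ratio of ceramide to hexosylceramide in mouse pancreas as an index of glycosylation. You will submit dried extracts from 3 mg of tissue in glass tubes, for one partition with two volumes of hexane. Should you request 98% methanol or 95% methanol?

A ratio is distorted whenever purification takes unequal portions of its two terms. Hexane is the filter or wash here. It draws off ceramides while hexosylceramides remain, so an uncorrected ratio will exaggerate glycosylation.

We recommend 98%. Taking anhydrous methanol as the baseline, expect ceramides to lose a quarter or so of their signal with 2% water, and more than half with 5%. Choosing a shorter-chain ceramide offers no evident protection. The extra water buys little, because 2% already takes out most triglycerides and cholesteryl esters without sacrificing phospholipids or hexosylceramides. Some loss remains, so spike the tissue with a labelled standard for each class before extracting, and calculate your ratio from the corrected amounts.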